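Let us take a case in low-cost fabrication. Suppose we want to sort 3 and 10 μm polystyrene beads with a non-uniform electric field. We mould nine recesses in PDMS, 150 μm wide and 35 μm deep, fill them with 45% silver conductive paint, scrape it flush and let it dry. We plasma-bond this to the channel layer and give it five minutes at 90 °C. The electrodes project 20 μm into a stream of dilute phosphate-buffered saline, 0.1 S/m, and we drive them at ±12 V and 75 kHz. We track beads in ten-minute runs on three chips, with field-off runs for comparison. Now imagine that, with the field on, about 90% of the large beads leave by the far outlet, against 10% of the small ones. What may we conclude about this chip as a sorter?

I first ask whether the physics fits. At 0.1 S/m, polystyrene is much less polarizable than the buffer, so both bead sizes should be repelled from the electrodes. Dielectrophoretic drift scales with radius squared, making the large beads move sideways about eleven times faster, which suits the observed split.

Could the silver paint erode? Silver corrodes in chloride under direct current, but each half-cycle here lasts under 7 microseconds, so much of the current charges the interface and any reaction largely reverses. To undermine the result, the electrodes would have to lose much of their projection or conductivity within minutes. That seems unlikely, and sorting throughout the runs on three chips would argue against it.

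I also wonder about heating, but this voltage and conductivity give a rise of roughly a few degrees. That should not damage paint already baked at 90 °C, and thermal flow would carry both sizes alike. The field-off runs check for sorting by geometry alone.

Provided those controls show no comparable split, I conclude that the chip works as a size sorter, most likely by negative dielectrophoresis. It recovers about 90% of large beads and, from an equal mixture, gives about 90% purity under these conditions. Lifetime over hours remains unmeasured.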